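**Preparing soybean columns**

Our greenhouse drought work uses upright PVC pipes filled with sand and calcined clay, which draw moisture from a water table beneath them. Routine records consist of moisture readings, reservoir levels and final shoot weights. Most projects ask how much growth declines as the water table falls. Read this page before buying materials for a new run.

1. Grow plants to maturity in each clay product before adopting it, because clay that wets well can still spot leaves and kill plants.
2. Sleeve all pipes with polyethylene, including borders and shoot-only experiments. Skipping this can leave even well-watered soybean stunted, with shallow roots.
3. Leave each sleeve open underneath so that water can rise into the mix.
4. Before dropping sleeves from any protocol, measure shoot mass and rooting depth in replicate pipes with and without them. The rule rests on one soybean system, and its mechanism is unknown.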